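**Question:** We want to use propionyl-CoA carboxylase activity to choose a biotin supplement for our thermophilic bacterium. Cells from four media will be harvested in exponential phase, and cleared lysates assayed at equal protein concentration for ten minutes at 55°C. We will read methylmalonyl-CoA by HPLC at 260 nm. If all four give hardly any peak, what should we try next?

**Best answer:** Your readout relies on a reactive molecule staying intact for a while. Anything that deteriorates before it is measured can make a real effect look like none. Electrophysiologists meet this pattern with dendrotoxin, a channel blocker whose frozen stocks may fade for unknown reasons, making the channels seem unimportant.

Your perishable item is the product, so fresh reagents would not cure it. It spends the assay in warm lysate, and you might reject four perfectly good media for its failure to survive.

In hot crude extract, methylmalonyl-CoA can be hydrolyzed before a peak ever builds. This requires no downstream metabolism, so look first for methylmalonate itself, which your UV method cannot see.

Run 1 mM propionyl-CoA with 40 mM [¹³C]bicarbonate and your usual cofactors, sampling at 0, 5 and 10 minutes. Dry under nitrogen, derivatize with MTBSTFA, and measure [¹³C]methylmalonate by GC-MS at m/z 290, using an unlabelled standard to subtract the natural isotope signal. It should increase with time and depend on ATP and propionyl-CoA. Before ranking the media by it, calibrate recovery and account for surviving thioester and any downstream products.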